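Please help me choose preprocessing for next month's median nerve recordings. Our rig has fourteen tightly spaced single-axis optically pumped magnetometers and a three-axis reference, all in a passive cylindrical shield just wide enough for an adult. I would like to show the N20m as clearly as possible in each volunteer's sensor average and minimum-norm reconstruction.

Picking the pipeline with the biggest N20m would wrongly rule out first-order homogeneous field correction. This subtraction of the array's uniform field component leaves about half the sensor response on rigs like yours, yet generally gives better signal-to-noise ratio (SNR) in both sensor and source space.

Regress out your references, then analyse each recording with the correction on and off, changing nothing else. Rank the results by SNR, taking |peak mean − baseline mean| over the baseline standard deviation. Go with the smaller, corrected response if SNR generally improves and its maximum makes anatomical sense.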